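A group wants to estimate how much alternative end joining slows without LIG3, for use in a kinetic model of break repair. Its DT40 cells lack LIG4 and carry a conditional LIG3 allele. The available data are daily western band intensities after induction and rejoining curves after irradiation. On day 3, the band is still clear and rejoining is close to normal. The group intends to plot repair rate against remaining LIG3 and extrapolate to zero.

The horizontal axis of that plot comes from an antibody. Band intensity sums active enzyme, any inactive enzyme, and any cross-reacting protein, and only the first term ligates DNA. After deletion in DT40, ligation collapses by days 2 to 3 while the band persists. Day 3 may therefore already lie near zero, making the extrapolation misleading.

A valid axis must come from catalysis. Extract joining sums the contributions of three ligases, but under the conditions below, LIG1 and LIG4 add little despite their roles in living cells. Whole-cell joining thus approximates LIG3 activity, and the procedure follows.

1. Because activity and survival both change, sample induced and control cultures daily through day 5 and at day 3.5, scoring apoptosis throughout.
2. Release the enzyme with three freeze-thaw cycles in hypotonic buffer and extraction in 500 mM KCl, then clarify and dialyze.
3. React 0.5 to 2 µg of extract with 50 ng of cohesive-ended linear plasmid for one hour at 25°C. Use 20 µl containing 20 mM HEPES (pH 7.5), 80 mM KCl, 10 mM MgCl2, 1 mM ATP, and 1 mM DTT.
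4. Deproteinize and separate on agarose. Ligation converts linear DNA, L, into circles, dimers, and multimers, together P, so the joined fraction is P/(P + L).
5. Because this fraction saturates, calibrate it with diluted control. If mass m of depleted extract matches mass c of control, residual activity is about c/m.
6. A real loss should leave both 0.5 and 5 µg inactive, with joining restored by about 5 ng of purified LIG3. Confirm by nick ligation of labeled oligo(dT) annealed to poly(dA).
7. Take repair rates after activity bottoms out and before apoptosis rises, typically on days 3 and 3.5. The fractional slowing is 1 − (induced rate/control rate).

That value may be small because LIG1 can substitute. Trace LIG3 might also contribute, so verify it in nulls maintained by another mitochondrially targeted ligase. The band's persistence is unexplained and evidence across labs is mixed, so plot band against activity locally before fitting the model.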